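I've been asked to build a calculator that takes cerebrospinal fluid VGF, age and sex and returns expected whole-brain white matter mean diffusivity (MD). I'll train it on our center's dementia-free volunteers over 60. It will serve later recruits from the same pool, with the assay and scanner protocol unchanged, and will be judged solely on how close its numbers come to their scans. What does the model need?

My first thought is ventricular volume, since VGF–MD associations in older adults weaken when it is included. If I were claiming something about synapses and white matter, I would report fits with and without it. But this calculator only predicts, in the same population with the same methods. Whether the slope reflects fluid effects or real degeneration, it serves that purpose. I'll regress MD on VGF, age and sex, check error and calibration in held-out volunteers, and deliver the ordinary model with prediction intervals.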